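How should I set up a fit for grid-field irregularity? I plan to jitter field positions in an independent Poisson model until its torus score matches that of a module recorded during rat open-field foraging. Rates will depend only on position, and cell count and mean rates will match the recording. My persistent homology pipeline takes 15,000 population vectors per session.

Best answer: People will ask about unequal firing rates, but you've matched those.

The risk lies in putting unlike sources through one preparation. If it suits only one, the resulting gap looks like an intrinsic difference. In cell conversion, a medium that makes dopamine neurons from fibroblasts works poorly on glial progenitors, which possibly need less chemical help. Testing only that medium would underrate the glia.

Your equivalent is how those vectors get chosen. Recordings show their torus in the most active vectors and largely lose it in random ones, while non-oscillating Poisson models do the reverse. Random selection would probably make you add too much jitter, and active selection too little.

Don't assume random means neutral. At each jitter level, score model and recording using both the 15,000 most active vectors and 15,000 random ones, with about 20 repeats. Shared rhythms probably underlie the reversal, so also fit a control model with all rates multiplied by one oscillation at your recorded spectral peaks. Report fits under both rules, and distrust a jitter estimate that holds under only one.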